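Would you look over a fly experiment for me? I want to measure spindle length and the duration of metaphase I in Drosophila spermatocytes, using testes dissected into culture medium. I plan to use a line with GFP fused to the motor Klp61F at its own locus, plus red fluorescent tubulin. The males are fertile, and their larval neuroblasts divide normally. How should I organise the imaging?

Add males with the same red tubulin and genetic background but untagged Klp61F. In fission yeast, a 3×GFP tag on the motor Pkl1 prolongs metaphase I and shortens its spindle, even though growth, spore counts and mitotic spindle dynamics look normal. That result doesn't tell us how your fusion behaves, but a similar effect would bias both of your measurements without showing in fertility or neuroblasts.

Start with about 20 spermatocytes per line, drawn from several males, using identical medium, temperature and frame rate. Compare length and duration separately for spindle assembly, metaphase and anaphase. Look for collapsing spindles and protruding microtubules too, scoring about 100 cells per line if occasional failures matter.

If the lines agree and look normal, carry on. If only the GFP line is abnormal, use just the matching phases, or make another fusion and test it likewise.

*"What causes it in yeast, and would a different cause change your plan?"*

Partial loss of motor activity is the best guess. The plan doesn't rest on it, because you are looking for any departure from untagged cells. Set up both lines for the first session.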